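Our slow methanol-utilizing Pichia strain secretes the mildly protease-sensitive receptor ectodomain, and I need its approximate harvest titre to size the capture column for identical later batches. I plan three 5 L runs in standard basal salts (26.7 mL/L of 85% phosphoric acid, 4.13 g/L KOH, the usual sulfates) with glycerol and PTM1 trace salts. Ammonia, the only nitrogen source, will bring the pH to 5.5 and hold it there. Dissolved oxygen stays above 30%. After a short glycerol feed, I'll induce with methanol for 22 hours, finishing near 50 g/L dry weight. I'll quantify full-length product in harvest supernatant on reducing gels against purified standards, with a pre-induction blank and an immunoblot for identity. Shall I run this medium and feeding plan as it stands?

The quantity needed is the full-length product that will reach the capture column in later batches of the same process. The first concern is whether nitrogen could run short, limiting synthesis and encouraging protease release. The medium contains about 0.39 M phosphoric acid against roughly 0.07 M KOH, so reaching pH 5.5 takes over 0.3 M ammonia, or about 4.5 g/L of nitrogen. The intended biomass needs around 4 g/L, and ammonium uptake acidifies the broth, prompting further addition. Starvation is therefore not expected, and oxygen is already controlled.

A slow methanol utilizer may not reach its peak titre in 22 hours, and some product may remain inside the cells. Later batches will share both limitations, however, so neither biases the estimate.

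Once secreted, the ectodomain could be clipped by proteases. It could also adsorb to cells or to the mineral phosphates that tend to precipitate in this medium above about pH 5, and leave with the pellet. These losses would matter if the aim were total secretion, but product lost this way would not reach the column in identical batches either. Changing the medium to prevent them would make the runs less representative.

At the gel, reduction separates nicked chains that disulfides might otherwise hold together, and the immunoblot identifies the intact band and reveals immunoreactive fragments that might compete for resin. The pre-induction blank shows the existing host background. It cannot exclude a methanol-induced host band, but Pichia secretes few proteins, and a short induction at moderate density limits lysis. Densitometry against purified standards is precise enough for approximate sizing, and three runs will indicate batch variation.

The measurement is taken on the material the column will receive, after the losses that later batches should repeat. The medium and feeding plan should be run as they stand.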